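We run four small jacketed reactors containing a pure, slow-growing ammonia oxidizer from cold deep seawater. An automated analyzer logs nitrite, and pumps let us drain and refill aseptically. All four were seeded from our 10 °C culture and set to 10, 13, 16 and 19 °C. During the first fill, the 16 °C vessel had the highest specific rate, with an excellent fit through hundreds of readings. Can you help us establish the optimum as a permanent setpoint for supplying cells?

Those readings describe only the first few generations. A cold-adapted oxidizer can be fastest initially at a setpoint that later wears it down, so test successive fills before committing.

1. Treat each drain and refill as a passage. At 650 µM nitrite, retain 20% of the mixed culture and refill with medium containing 1 mM ammonium. This allows roughly 2.3 doublings per cycle.
2. Complete at least three cycles at each setpoint, keeping 10 °C as the control. The second cycle's rate may still be on its way down. Replicate with independent runs or parallel bottles.
3. Extract the exponential slope of ln(nitrite) over time for every cycle. Incubate some drained culture at the same temperature to obtain final nitrite.
4. Eliminate setpoints where either measure falls progressively against the control. Run extra cycles when uncertain, and postpone temperature modeling until rates settle.
5. Adopt the fastest setpoint that remains stable.

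Evidence for this decline comes from just one strain, so let your cycles decide whether 16 °C lasts. If you add near-freezing setpoints, reserve about a year.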